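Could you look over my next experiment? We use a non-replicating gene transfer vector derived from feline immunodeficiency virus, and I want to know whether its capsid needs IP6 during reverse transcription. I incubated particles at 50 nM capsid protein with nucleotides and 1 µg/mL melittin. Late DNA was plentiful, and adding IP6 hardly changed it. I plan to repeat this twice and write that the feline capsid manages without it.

Before repeating it, find out whether the answer changes with more melittin. In HIV-1 particles at your input, less than about 2.5 µg/mL can support DNA synthesis while hiding the need for IP6. Incompletely removed membrane may be protecting the core. The evidence is limited and may not carry over to your vector, but repeats at one dose cannot separate this effect from real independence.

1. Keep capsid protein at 50 nM. As a starting buffer, borrow the HIV-1 conditions of 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.

2. Prepare two rows of tubes, one with 40 µM IP6 and one with none. Across both rows, use 1, 2.5, 5, 10 and 20 µg/mL melittin. This is the comparison that decides your question. Add controls omitting melittin or dNTPs.

3. Incubate for 16 hours at 37°C, then quantify early and late products with primers for your vector. Confirm that the late signal requires dNTPs, because leftover production plasmid would also look indifferent to IP6.

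4. For each dose, calculate late copies with IP6 divided by late copies without it. A denominator at the no-dNTP background makes the result a lower bound.

5. Adopt a dose where the ratio is high and has stopped climbing, provided the IP6 row still yields well. Try 10 µg/mL as the first candidate, but let your curves decide. Recheck when the melittin lot or particle preparation changes.

If the row without IP6 falls while the other holds, your original conditions concealed a requirement. If both fall together, that does not demonstrate IP6 dependence. If both stay strong throughout, you have much better grounds for saying that this vector needs no added IP6 under these conditions.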